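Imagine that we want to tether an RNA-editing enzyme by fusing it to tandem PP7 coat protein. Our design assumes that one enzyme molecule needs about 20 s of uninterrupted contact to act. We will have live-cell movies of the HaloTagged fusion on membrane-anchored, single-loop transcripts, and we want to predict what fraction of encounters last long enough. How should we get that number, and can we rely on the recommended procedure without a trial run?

You need the distribution of visit lengths, which tight binding cannot give you. Without the enzyme, in U-2 OS cells, visits are roughly exponential with a mean near 3.6 s. The fraction exceeding time t is exp(−t/mean), so fewer than one in a hundred would reach 20 s.

You can rely on the logic without a trial. Slow frames miss brief visits, duration filters inflate the mean, and recruitment must be scored separately against a no-loop control. You cannot count on 3.6 s for your fusion or assume that the imaging settings suit it.

So pilot about 1 nM JFX-646 with 100 ms exposures, going faster unless visits cover several frames. Segment the traces and collect on-times while the RNA remains visible. Change laser power eightfold and try a loop about ten times weaker. If power shortens dwell, reduce it and regard your estimate as a lower bound. If only the weaker loop does, you have an approximate residence time.

Use your own mean in the formula, provided the distribution looks exponential. Run that pilot before committing to the enzyme design.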